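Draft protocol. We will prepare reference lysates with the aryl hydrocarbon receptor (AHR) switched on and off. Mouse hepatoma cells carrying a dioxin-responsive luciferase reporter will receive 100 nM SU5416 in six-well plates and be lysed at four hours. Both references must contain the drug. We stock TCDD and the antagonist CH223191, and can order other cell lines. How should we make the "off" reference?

Comments. The SU5416 response fades within a day, but your four-hour harvest catches it.

The harder matter is that you need to silence a receptor while its activator is still present. An antagonist is the obvious tool, yet its reputation usually rests on one activator. It may do little against another, and a large excess guarantees nothing, because a ratio of concentrations ignores both potency and selectivity.

CH223191 earned its reputation against TCDD. SU5416 can largely escape it in short hepatoma assays, for unknown reasons, so even 10 µM, a hundredfold excess, could leave your "off" lysate almost as bright as the "on" one. Users might then decide that the signal has nothing to do with AHR, although SU5416 needs the receptor to produce it. Results differ between labs, so check your own line before making a batch.

1. Run an SU5416 dose-response curve at four hours, extending below its EC50, with and without 10 µM CH223191.
2. Include vehicle, antagonist alone, and 1 nM TCDD with and without antagonist. If TCDD is not inhibited, troubleshoot the assay.
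3. Calculate the retained fraction as (combination − antagonist alone) / (agonist alone − vehicle).
4. Unless that fraction is near zero at 100 nM, make the "off" reference from AHR-deficient reporter cells given SU5416, and the "on" reference from their receptor-restored counterparts.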